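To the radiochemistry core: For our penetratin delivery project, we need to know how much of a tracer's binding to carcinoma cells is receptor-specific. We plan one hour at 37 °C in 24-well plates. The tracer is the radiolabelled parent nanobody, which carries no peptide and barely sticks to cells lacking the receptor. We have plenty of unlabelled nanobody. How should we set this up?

Reply: The natural method is to add a competitor and credit the receptor with whatever disappears. Such a subtraction misleads when a second source of signal is both substantial and sensitive to the competitor. That can happen with penetratin conjugates, which stick to receptor-negative cells and lose some of that binding when plain nanobody is added.

Your tracer, though, is the parent, with almost no receptor-independent binding to lose, so the standard assay is right. Incubate triplicate wells with picomolar tracer, with and without micromolar unlabelled nanobody. Wash, count, and express each result as a percentage of added activity. Report total minus blocked as specific binding.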